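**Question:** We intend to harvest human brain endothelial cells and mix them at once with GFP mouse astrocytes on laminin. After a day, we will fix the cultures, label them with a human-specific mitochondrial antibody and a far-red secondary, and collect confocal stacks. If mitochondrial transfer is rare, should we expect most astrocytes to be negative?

**Best answer:** Two populations in one bath always raise the possibility of borrowed signal. In single-cell secretion assays, antibody drifting from productive cells can settle on the capture particles of idle ones.

For a transfer assay to suffer that way, a mobile label must be present while the cells live together. This happens with newly stained MitoTracker donors, whose escaping dye marks the recipients' mitochondria unless they first get about a day's washout. Your donors carry no dye. The label arrives after fixation, and recognises a human protein that mouse mitochondria cannot supply.

So yes, expect mostly negative astrocytes, with far-red puncta inside those that took up human mitochondrial material. Mix straight after harvest and stain as you normally would.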